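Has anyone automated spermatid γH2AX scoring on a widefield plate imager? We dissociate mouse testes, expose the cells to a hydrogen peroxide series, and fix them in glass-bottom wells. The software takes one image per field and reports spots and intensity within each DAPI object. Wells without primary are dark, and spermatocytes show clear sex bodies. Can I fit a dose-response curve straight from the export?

A curve fitted now could mistake normal development, and perhaps acrosomal staining, for peroxide damage. Elongating spermatids have authentic γH2AX near steps 9–12. The antibody may also recognize the acrosome, which widefield images superimpose on chromatin. That idea lacks confirmation, and round-spermatid results are inconsistent across labs. Your dark wells and sex bodies would look the same whether or not it happens.

Run a pilot with about 5 µg/mL peanut agglutinin, using a well-separated dye and single-stain wells. On a confocal, image untreated cells sequentially in slices about 0.3 µm apart, and check side views for γH2AX following the acrosome at each step.

Steps without overlap need no masking. For those with overlap, stay on the confocal and score the DAPI volume after subtracting an acrosome mask enlarged by measured blur, allowing more axially. Classify cells you cannot resolve as unscorable.

Fit curves within matched steps, and see whether removing or widening the mask changes them. Then corroborate the response by comet assay and with an independent γH2AX antibody.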